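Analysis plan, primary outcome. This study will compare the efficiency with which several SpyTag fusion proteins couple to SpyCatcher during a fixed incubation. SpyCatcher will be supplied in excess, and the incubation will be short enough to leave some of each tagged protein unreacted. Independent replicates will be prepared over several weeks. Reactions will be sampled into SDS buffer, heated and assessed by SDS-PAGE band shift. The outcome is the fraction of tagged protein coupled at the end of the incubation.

Each day's samples will be electrophoresed immediately after five minutes at 95 °C, beside the same equally loaded unreacted reference. We will not accumulate them for one gel, because limited evidence suggests that coupling continues in denatured samples, which would favour older replicates. Stored samples will qualify only if an incomplete reaction reads the same fresh and after the longest storage, within replicate variation, and separately denatured partners form negligible conjugate when mixed and stored identically. Any other stored value will be reported uncorrected as an upper bound, and that reaction will be repeated.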